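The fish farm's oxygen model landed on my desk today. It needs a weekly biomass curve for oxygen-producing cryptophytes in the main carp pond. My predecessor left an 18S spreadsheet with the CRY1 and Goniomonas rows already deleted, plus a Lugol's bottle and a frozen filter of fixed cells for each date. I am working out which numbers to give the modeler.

Deleting those heterotrophs does not make the remaining reads photosynthetic. Colorless cryptophytes can apparently hide under photosynthetic genus names, so I could be crediting oxygen to cells that only consume it. The evidence is slim, but my samples can show whether such cells are here.

My curve must come from cells with plastids. For every date, I will settle the Lugol's sample, count and measure chloroplast-bearing cryptophytes, and sum concentration times mean cell volume across taxa. I will also score probe-labeled cryptophytes on the filters for chloroplast fluorescence, alongside a pigmented control. The modeler gets the pigmented biovolume.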